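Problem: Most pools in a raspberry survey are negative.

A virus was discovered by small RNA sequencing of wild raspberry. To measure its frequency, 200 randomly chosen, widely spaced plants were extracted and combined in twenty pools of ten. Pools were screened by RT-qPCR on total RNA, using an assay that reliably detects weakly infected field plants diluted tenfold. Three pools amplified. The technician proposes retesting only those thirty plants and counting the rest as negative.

Diagnosis: The proposal is sound. Negative pools mislead when the evidence is a lack of viral small RNAs. Their yield depends on host silencing as well as virus abundance, so even a pool full of infected plants can give an apparently clean library. Here, sequencing served only to discover the virus. The pools were scored by RT-qPCR, which needs no silencing products and has been shown to work at this dilution. Ordinary two-stage pooled testing applies.

Procedure:

1. Review the run as usual. Positive controls should amplify, extraction blanks and no-template controls should not, and a plant reference transcript should amplify in every pool. Repeat any test whose controls failed.
2. Confirm that the primers match the locally assembled viral sequence, if this is not already in the assay records.
3. Score the 170 plants in the seventeen negative pools as negative. They need no individual tests.
4. Test the thirty retained extracts from the positive pools separately, with the same controls. Sequence representative products to confirm their identity.
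5. If a positive pool yields no positive member, repeat both stages and re-extract as needed to look for contamination or a labelling error.
6. Call the number of positive plants x, and calculate prevalence as x/200. The denominator includes plants cleared at the pool stage, since dividing by thirty would inflate the estimate.
7. Attach a 95% binomial interval. In R, binom.test(x, 200) gives the exact interval. Random sampling of widely spaced plants makes it reasonable to treat them as independent.
8. Report the pool size, the assay's detection limit and the sampling date alongside the estimate.

Resolution: Accept the negative pools and finish the thirty tests. A large share of negative pools is what an uncommon virus should produce, and further sequencing is unnecessary for this estimate.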